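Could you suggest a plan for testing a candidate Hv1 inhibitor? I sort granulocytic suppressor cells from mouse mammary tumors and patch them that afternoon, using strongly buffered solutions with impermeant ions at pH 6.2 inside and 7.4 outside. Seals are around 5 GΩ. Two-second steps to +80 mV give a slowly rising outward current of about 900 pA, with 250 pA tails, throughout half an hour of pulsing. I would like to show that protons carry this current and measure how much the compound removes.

Use conventional steps and tails. Tumor-sorted cells need leak-corrected ramps when they tolerate long pulses poorly or give under about 100 pA, as monocytic suppressor cells often do. Leak then drags their tail reversal toward zero, and genuine recordings get rejected. Your tails are 250 pA, your seal passes only about 16 pA at +80 mV, and your cells last, so that concern does not apply.

1. Record a step family, allowing recovery between pulses.
2. Activate the current, step back to several voltages, and find where the tail changes sign.
3. Repeat at bath pH 6.8 and 6.2. Compare reversal with the Nernst prediction, −59 mV × (outside pH − inside pH). Slopes can be somewhat shallow even in granulocytic cells.
4. Return to pH 7.4 and apply the compound. Report I(drug)/I(baseline) at plateau against time-matched vehicle controls.
5. Recheck reversal in the compound, since a rise in internal pH can mimic block.
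6. Finish with 200 µM ClGBI, which washes out slowly. Expect it to remove roughly three quarters of the control current.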